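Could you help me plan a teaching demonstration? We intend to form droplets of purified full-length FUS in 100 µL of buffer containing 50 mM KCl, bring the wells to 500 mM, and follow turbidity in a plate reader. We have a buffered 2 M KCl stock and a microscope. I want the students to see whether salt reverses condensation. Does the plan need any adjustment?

Your salt jump is fine as it stands. An adjustment is needed when full-length FUS is simulated in the hydrophobicity scale model with cation–π attraction. There, the critical temperature barely registers removal or doubling of the Coulomb term, so the low-salt reference is run with that term multiplied by four. Your wells will hold real protein, which dissolves above about 125 mM KCl and condenses again only above 1.5 M. At 500 mM it is well mixed, whichever interactions are responsible.

Begin by reading the turbidity against a buffer blank and confirming under the microscope that droplets are present. Add 30 µL of your 2 M stock to each 100 µL sample, which gives 500 mM, and mix promptly. Give the control wells 30 µL of the 50 mM buffer, so that their protein is diluted equally. Hold all wells at the same temperature, then read and image them again.

Expect the salted wells to clear, and have the students interpret clearing relative to the controls as dissolution by salt.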